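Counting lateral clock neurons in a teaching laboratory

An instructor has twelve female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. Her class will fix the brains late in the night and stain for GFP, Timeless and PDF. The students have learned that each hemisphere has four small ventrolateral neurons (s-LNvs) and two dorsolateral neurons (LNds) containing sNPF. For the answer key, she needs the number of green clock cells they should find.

The key should say "probably none." Multiplying six cells by 24 hemispheres gives 144, but that counts cells containing the peptide. A driver may copy only part of its gene's regulation, and sNPF-GAL4 rarely labels these neurons detectably, even with antibody-amplified 40xUAS GFP. Expect about zero in females. Males would offer under half a cell of each class per hemisphere.

The evidence is slim and other lines may differ, so she should stain a few brains beforehand. She should locate the cells by Timeless and PDF, score their GFP, and use bright mushroom bodies to confirm that the preparation worked.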